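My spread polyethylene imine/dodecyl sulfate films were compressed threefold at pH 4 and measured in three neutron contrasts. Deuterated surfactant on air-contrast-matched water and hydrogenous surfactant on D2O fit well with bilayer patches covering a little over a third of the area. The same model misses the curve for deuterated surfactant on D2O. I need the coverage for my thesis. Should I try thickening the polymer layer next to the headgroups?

Leave that layer alone until you have tested coverage. In these films, patches supported by two contrasts can be undetectable with deuterated surfactant on D2O. Simulate that curve without the bilayer and its underlying polymer, keeping the headgroup-bound polymer. Removing only the bilayer changes little, because it nearly matches the solvent. Next, refit with common monolayer parameters and thicknesses, but independent bilayer and underlying polymer fractions that can reach zero. If this clearly improves on your current fit, quote coverage by isotopic composition, describing zero as nothing resolved beneath the monolayer. Repeat films to check variability.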